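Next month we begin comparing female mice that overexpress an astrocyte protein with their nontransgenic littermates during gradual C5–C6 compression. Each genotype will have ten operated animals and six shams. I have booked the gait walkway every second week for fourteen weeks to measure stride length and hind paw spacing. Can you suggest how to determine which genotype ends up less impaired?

Most people equate shorter, wider steps with weakness, but pain can cause them too. A transgene that spares motor function while sensitizing the mice could wrongly finish last.

Add filament withdrawal counts and tail flick latencies before surgery and at every booking. Decide impairment from final swim speed, which barely loads the paws, and rotarod time, each against genotype-matched shams. Postpone rotarod training until the end, lest it provide rehabilitation.

Better performance despite worse gait and greater sensitivity suggests guarding. That link isn't firmly established, so retest walking with non-sedating analgesia.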